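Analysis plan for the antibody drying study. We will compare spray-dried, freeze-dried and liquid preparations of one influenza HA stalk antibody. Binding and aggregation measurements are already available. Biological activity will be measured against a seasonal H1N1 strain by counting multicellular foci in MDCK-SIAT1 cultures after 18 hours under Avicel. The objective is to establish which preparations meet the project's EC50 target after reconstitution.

The primary endpoint will be the EC50 obtained with antibody at its full concentration in the overlay. Exposure confined to the inoculum misses inhibition of spread and can overstate a stalk antibody's EC50 by roughly one log, enough to reject an acceptable preparation.

A focus is defined in advance as at least five clustered nucleoprotein-positive cells. Untreated wells should contain 30 to 60. For each of eight threefold dilutions, inhibition will equal 100 × (1 − T/U), where T and U are the treated and untreated counts. EC50s will come from fits against log concentration.

Preincubation is expected to contribute little, but that expectation rests on sparse evidence. The liquid preparation will therefore first be tested in triplicate under continuous, overlay-only and washout schedules, with washout doses reaching about 100 times the usual EC50. Each estimate will be divided by the continuous value. An overlay-only ratio within replicate variation of one will permit omitting preincubation for all preparations. Otherwise, exposure will be continuous. Every reported EC50 will state the schedule and focus definition.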